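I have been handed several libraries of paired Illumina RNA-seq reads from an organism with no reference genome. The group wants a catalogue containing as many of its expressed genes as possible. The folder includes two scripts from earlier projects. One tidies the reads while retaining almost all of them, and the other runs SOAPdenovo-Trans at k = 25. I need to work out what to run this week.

I should not chain those scripts, because the right cleaning depends on the assembler. Light trimming gives Trinity or Trans-ABySS slightly more genes, yet it can roughly halve BUSCO recovery from SOAPdenovo-Trans at this k. Leftover errors or adapters probably upset its graph more, though that is unproven.

First I will choose the assembler. Trinity or Trans-ABySS would be my default, with light trimming for completeness or strict trimming for a cleaner assembly. SOAPdenovo-Trans remains a candidate because, given strictly filtered reads, it can match or pass Trinity at k = 21 or with several k-mers. I will test both settings against Trinity, watching for poorer contiguity and accuracy with several k-mers.

Next I will run Rcorrector on the raw reads. I will save the originals for variant work, since correction can erase real differences between gene copies if this organism is polyploid.

Then comes the step I cannot skip. Everything bound for SOAPdenovo-Trans goes through Trimmomatic with adapter clipping, then SLIDINGWINDOW:4:15, then MINLEN:30. Nearly a quarter of the reads may vanish, and I will not relax the settings to get them back.

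For coverage, I will use all the libraries. I will try one pooled assembly and also separate assemblies that I merge and cluster. Neither route always wins, so I will compare complete and duplicated BUSCO genes.

Finally, I will assemble the same libraries under light and strict trimming with my chosen program, since Q15 is not a proven optimum. I will score BUSCO recovery, complete open reading frames and reads mapping back. If all three are low, especially with raised GC content, I will look for adapters and trim harder before asking for more sequencing.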